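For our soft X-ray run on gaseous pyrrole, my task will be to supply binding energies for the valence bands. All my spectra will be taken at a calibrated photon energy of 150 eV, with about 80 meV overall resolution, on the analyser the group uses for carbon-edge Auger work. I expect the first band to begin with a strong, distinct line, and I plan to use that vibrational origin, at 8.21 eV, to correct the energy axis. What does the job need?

The thing to settle is whether that line will really be the origin. Pyrrole does cause trouble when it is excited on the carbon 1s resonance. There the first band's origin can become unidentifiable, and choosing an excited peak by mistake pushes all the kinetic energies too high. For those spectra I would compare scans on and below resonance and, if necessary, try the second band as a reference.

But my photons are at 150 eV, more than 100 eV below the carbon edge and further still from the nitrogen edge. They can't produce either core-excited state. These will be direct photoionisation spectra, for which the origin is a suitable reference, and sharing an analyser with the Auger work doesn't change that.

I'll begin by letting the vapour pressure settle and fixing the slits and pass energy. Then I'll record the valence region, including some baseline ahead of the first band, and collect enough counts to locate the leading line precisely. Saving the sweeps separately will let me spot any drift before summing them.

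Next I'll fit the origin, allowing for the neighbouring vibrational structure, and call its measured kinetic energy KE_ref. Its true kinetic energy is 150.00 − 8.21 = 141.79 eV, so my correction is Δ = 141.79 eV − KE_ref. I'll add Δ to the whole kinetic energy axis and subtract each corrected value from the photon energy to get binding energies. As a check on the sign, the origin must then read 8.21 eV.

For each reported band, my uncertainty will include its own fit, the fit of the origin and the precision of the reference value. If I change the pressure or analyser settings, I'll determine Δ afresh. I'm going ahead with the origin as my reference.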